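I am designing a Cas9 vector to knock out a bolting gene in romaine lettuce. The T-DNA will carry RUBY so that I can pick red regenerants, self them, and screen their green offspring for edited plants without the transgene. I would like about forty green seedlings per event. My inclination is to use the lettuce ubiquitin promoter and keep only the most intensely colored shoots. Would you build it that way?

The customary design maximizes color and advances the reddest shoots, but that selects plants that may never supply your offspring. With this promoter, uniformly deep red primary transformants give roughly 0–50 selfed seeds each, possibly owing to the burden of pigment synthesis. Good growth and yellow pollen are no assurance, and in some cultivars such plants may die before maturity. With one insertion locus, only a quarter of selfed offspring should lack the T-DNA, so you need about 160 seedlings per event.

1. Try RUBY under the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator first. It gives pink plants, which usually set seed, and deep red ones, which do not always survive and reproduce. Your total harvest may or may not rise, so the remaining steps still apply.
2. Keep several independent events, including pink and patchy ones, and genotype the target in each.
3. Stagger sowings of wild-type romaine so that pollen is ready when the transformants first flower.
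4. On a few plants of each color, with green plants alongside, tag about ten heads for selfing and ten for wiping with wild-type pollen. Count filled seed per head two to three weeks later.
5. Multiply selfed seed per head by the expected number of heads, allow for germination, and compare the result with 160.
6. Keep giving wild-type pollen to any valuable deep red plant that falls short, and collect after about two weeks. Such plants fail as fathers but yield some seed as mothers. True hybrids receive an unedited allele, so allow another generation to obtain transgene-free homozygotes.
7. Test green offspring for the T-DNA by PCR, since color can be lost while the transgene remains, and sequence the target.

Build the Arabidopsis promoter version, and make edited pink plants your first choice of parents.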